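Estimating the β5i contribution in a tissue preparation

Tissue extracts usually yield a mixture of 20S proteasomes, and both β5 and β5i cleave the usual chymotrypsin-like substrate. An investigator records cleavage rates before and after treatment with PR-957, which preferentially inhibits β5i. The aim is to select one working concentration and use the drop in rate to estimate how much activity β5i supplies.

Calibrate on the β1–β2–β5i intermediate, the least sensitive of the β5i-containing subtypes. A dose barely sufficient for immunoproteasome can leave it partly active, so β5i is underestimated and the remainder is wrongly assigned to standard proteasomes. Titrate purified β1–β2–β5i and standard proteasome under identical conditions, from about 10 nM to 10 µM. Use the dose that fully blocks the former and spares the latter. The fractional drop in your sample's rate then estimates the β5i share. Evidence for this difference is limited, so confirm it by including immunoproteasome in the titration.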